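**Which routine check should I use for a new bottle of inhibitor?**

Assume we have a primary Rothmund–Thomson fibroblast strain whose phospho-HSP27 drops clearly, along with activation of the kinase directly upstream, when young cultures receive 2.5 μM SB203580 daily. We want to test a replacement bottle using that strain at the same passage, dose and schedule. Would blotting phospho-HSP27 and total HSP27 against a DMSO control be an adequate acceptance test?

**Accepted answer**

It would. The case to watch for is a young, cycling Rothmund–Thomson culture in which SB203580 eliminates activated MK2 while phospho-HSP27 stays put. There, an HSP27 blot could make you reject a good bottle, and you would read the MK2 band shift. That mismatch is not established for every patient strain, and your premise is that both signals fall in yours under the very conditions you will use. You have no reason to change assays.

Set up replicate dishes with DMSO or the new stock at 2.5 μM. If any old stock remains, include it as a positive control. Feed daily, collect at your usual time before confluence, and protect the lysates with phosphatase inhibitors. Make sure the vehicle signal is readily detectable, then compare Ser82 phosphorylation, normalized to total HSP27, across the groups.

Should the new stock fail to lower the ratio, recheck its preparation and dilution. If it gives the clear decrease you expect for this strain, put the bottle into service.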